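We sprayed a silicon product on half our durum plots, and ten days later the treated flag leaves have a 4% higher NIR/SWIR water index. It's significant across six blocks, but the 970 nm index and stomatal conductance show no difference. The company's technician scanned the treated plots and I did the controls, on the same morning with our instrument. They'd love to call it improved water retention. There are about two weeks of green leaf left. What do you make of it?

I wouldn't call it water retention yet. Operator and treatment are completely confounded, so a difference in leaf face, placement or white referencing could repeat in all six blocks. That's my first suspect, followed by spray residue. Ask which face the technician scanned, since a durum flag leaf's underside tends to reflect more NIR and less near 1600 nm, and so reads wetter on indices contrasting them. The other measurements offer no support, though 970 nm is less sensitive.

This week, before senescence interferes:

- Have one person, blind to treatment, rescan ten leaves per plot on the upper face, in random order within blocks. If the gap disappears, suspect the original handling.
- Have both operators scan the same 20 leaves as they did before to measure that bias, then compare the two faces.
- Rescan some leaves from each treatment after rinsing and blotting to test for residue.
- Measure relative water content and water per area by weighing.

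If the weights agree, report wetter leaves. Claiming retention also needs slower water loss, which you can test by weighing detached leaves hourly.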